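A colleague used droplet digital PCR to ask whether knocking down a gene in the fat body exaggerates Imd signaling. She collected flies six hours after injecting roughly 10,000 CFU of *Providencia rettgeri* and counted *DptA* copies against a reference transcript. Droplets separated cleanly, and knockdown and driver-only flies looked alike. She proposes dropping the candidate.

She should first rerun the cDNA for *Attacin D*, dividing its reference-normalized count by that of infected controls. However precisely counted, Diptericins can completely miss inhibitor loss under this challenge, whereas *AttD* can expose it. *Defensin* is a poor substitute because its Toll input here can conceal repressors of Relish-only transcription. Those inputs shift with the stimulus, even for *AttD*.

Since labs report mixed results, she should include *pirk* mutants and trust a negative only if their *AttD* exceeds that of infected controls.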